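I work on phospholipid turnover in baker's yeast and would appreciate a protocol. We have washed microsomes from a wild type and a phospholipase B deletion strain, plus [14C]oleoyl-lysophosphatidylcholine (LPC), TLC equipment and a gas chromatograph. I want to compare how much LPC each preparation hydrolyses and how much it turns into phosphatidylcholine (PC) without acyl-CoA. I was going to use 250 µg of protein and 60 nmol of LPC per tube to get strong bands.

Your counts will come from competing reactions that draw on both your label and the membranes' own LPC. Hydrolysis turns one LPC into fatty acid and glycerophosphocholine. Transacylation turns two into PC and glycerophosphocholine. A large LPC excess can tip the balance towards fatty acid, so 60 nmol could conceal transacylation in both strains. Getting the dose right matters most.

1. Isolate each strain's microsomal LPC by TLC. Quantify it as fatty acid methyl esters by gas chromatography against an internal standard.
2. Multiply nmol/mg by 0.25 mg to obtain the pool per tube, E. Safflower's typical 14 nmol/mg would give only 3.5 nmol, but yeast needs its own measurement.
3. Add a dose, A, equal to or slightly under each strain's E. Strengthen faint bands by raising the specific activity.
4. Sample over about 15 minutes at 30 °C. Include 0.5, 1, 2 and 5 times E, because the dose effect rests on slight evidence from one seed tissue, and its threshold and cause are unknown.
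5. Run plates halfway in chloroform/methanol/acetic acid/water (90:15:10:3). Dry them, then run them fully in heptane/diethyl ether/acetic acid (70:30:1).
6. Record fatty acid counts as H, and PC plus diacylglycerol counts as T. New PC can pass into diacylglycerol, so see how much label reaches it in yeast.
7. Report T/(T + H) as the transacylated share of metabolised LPC. Transacylation's share of glycerophosphocholine production is (T/2)/(T/2 + H).
8. Calculate S = stock specific activity × A/(A + E). PC formed is about T/(2S) nmol, provided added and native LPC mix and react alike.
9. Digest the PC with phospholipase A2. Roughly equal labelling of both positions supports transacylation, whereas about 90% at sn-1 indicates residual acyl-CoA.
10. Repeat with choline-labelled LPC, expecting labelled PC and glycerophosphocholine. Labelled phosphocholine would suggest that phospholipase C is making the diacylglycerol.

This compares partitioning in isolated membranes. It does not give maximal rates or flux in living yeast.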